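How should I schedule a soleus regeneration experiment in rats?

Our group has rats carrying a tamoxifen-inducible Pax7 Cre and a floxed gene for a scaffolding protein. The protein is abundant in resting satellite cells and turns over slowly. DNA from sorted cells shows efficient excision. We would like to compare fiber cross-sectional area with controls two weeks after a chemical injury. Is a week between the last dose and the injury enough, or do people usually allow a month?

Neither interval guarantees that the protein has gone. Resting satellite cells rarely divide, so they can keep a stable protein long after losing its gene. In mice, CaMKII appears able to last three months or more. Any leftover scaffold could support repair and give you a false negative.

First blot freshly isolated satellite cells after tamoxifen. If the scaffold is absent, injure once as planned.

If it remains, make the cells divide it away. Injure the soleus in every group, including Cre-only rats, and let it regenerate completely. Then isolate myoblasts from that muscle in a spare cohort and blot them beside controls. A surviving band calls for checking unrecombined cells and fibroblast contamination. Only after confirming loss should you reinjure the same soleus in the other rats and measure fiber area 14 days later.

Eight weeks between injuries is a starting point borrowed from limited mouse evidence, so pilot it. Also measure fibers and count Pax7-positive cells before reinjury. The rebuilt fibers carry the deletion too, so a deficit need not originate in stem cells.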